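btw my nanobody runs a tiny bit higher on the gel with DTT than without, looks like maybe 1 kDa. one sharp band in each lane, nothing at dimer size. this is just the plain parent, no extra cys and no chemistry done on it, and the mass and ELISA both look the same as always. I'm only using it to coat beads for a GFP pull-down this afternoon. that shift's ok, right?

Yes, that's normal. The nanobody's internal disulfide keeps it slightly more compact in SDS, so it runs a little faster until DTT opens it. With one sharp band and the usual mass and ELISA, go ahead and coat your beads using the stock without DTT.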